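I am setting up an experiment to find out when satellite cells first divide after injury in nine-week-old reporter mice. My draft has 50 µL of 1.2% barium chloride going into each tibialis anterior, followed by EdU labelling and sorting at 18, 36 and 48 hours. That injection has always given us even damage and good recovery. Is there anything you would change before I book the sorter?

Reduce the injection to 10 µL of 1.2% barium chloride per muscle. Using 50 µL destroys most satellite cells and holds back division in those left, so your timing would partly reflect the dose. Good recovery hides this because the difference fades within days.

Expect to lose about half even at 10 µL. That volume has not been established as ideal, so first compare absolute counts at 18 and 48 hours with uninjured muscle, and check sections for missed areas. If coverage is patchy, work on needle position before injecting more.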